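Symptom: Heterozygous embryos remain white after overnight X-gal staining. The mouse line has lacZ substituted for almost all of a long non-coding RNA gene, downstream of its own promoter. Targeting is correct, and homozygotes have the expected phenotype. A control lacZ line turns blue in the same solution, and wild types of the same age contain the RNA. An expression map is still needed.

Map expression by in situ hybridization, or build and validate a reporter that keeps exon 1 and intron 1 and starts in exon 2. Retain the present line for phenotyping, since a fuller deletion is the surer null.

Your controls point to the allele, so check its breakpoints and staining history. A replacement starting in exon 1 can eliminate the RNA without expressing lacZ, despite an intact promoter. Neither targeting nor phenotype proves that it reports. Direct evidence is limited to Hotair, so leave validated exon 1 reporters as they are.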